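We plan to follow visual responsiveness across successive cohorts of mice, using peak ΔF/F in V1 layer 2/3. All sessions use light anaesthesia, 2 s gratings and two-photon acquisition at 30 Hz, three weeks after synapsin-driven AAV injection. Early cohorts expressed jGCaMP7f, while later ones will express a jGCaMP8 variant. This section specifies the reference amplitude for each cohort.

The usual approach scales references by single-spike sensitivity, which wrongly predicts larger grating responses for every jGCaMP8 variant. Frames 33 ms apart miss fleeting peaks, and rapid decay probably limits build-up across spikes. With processing held constant, we will instead multiply our jGCaMP7f reference by 0.4 for jGCaMP8f, 0.85 for jGCaMP8m or 1.9 for jGCaMP8s. A fall of about 60% with jGCaMP8f is therefore expected in healthy animals. These factors have limited support, so same-indicator controls will verify them and set normal limits. Different stimuli or frame rates will require fresh ratios.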